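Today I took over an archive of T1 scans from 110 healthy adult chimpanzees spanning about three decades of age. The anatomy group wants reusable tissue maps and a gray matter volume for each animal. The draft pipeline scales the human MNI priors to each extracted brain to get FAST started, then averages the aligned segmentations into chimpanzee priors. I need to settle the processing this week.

I will drop the human starting maps. MNI initialization can bias FAST even in people, and an error shared across animals would survive averaging. Instead I will segment without priors, warp the partial volume maps to age-band chimpanzee templates, and average each tissue. Then I will register those priors to each animal and resegment with `-A`, `-a` and `-P`, keeping them active through final classification.

This approach is supported only in healthy adult humans, so I need held-out manual labels to check whether it beats prior-free and MNI-seeded segmentation here.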